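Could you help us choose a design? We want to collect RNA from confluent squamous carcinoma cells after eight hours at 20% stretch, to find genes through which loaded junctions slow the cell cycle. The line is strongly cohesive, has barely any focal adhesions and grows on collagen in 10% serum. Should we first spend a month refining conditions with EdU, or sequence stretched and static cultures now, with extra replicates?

Your two-way contrast will pool everything that the treatment sets off. When separate signals converge on the same targets, one raising them and one lowering them, those targets can drop out of the list, however many replicates you buy.

Besides loading junctions, stretch tugs on matrix attachments, and can activate focal adhesion kinase (FAK) in cells with barely any visible adhesions. FAK drives proliferation, probably enough to neutralise the junctional signal. You could miss the very cell-cycle genes you want, while crediting matrix-responsive genes to junctions. Experience differs from lab to lab, so find out what your line does.

Take the month, and use it to establish the comparison under FAK inhibition. Add PF-573228 two hours ahead, to static chambers too, and keep it there. Titrate from 10 µM to the lowest dose that prevents any stretch-induced rise in basal phospho-Tyr925 while preserving attachment and proliferation. Look for a fall in EdU that is absent in vehicle, and ask whether α-catenin knockdown abolishes it with the drug still present. If so, sequence stretched and static cells, with control and α-catenin knockdown, all in the inhibitor.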